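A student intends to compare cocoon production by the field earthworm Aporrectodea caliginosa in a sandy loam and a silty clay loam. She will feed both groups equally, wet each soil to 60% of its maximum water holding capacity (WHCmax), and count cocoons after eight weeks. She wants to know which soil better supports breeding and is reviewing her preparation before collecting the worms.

Which step matters most? She should match suction. At 60% of WHCmax, finer soil can hold water far more tightly, confounding soil type with water availability.

How does she set it? She measures each packed soil's retention curve, reads volumetric water content at pF 1.6 (−40 hPa), multiplies by water density and divides by dry bulk density. Targets may reach 65–80% of WHCmax.

Will that suit her species? That needs checking. Eisenia fetida gives valid controls there, with no demonstrated gain over 60%. She should pilot pF 1.6, then use one suitable suction for both soils.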